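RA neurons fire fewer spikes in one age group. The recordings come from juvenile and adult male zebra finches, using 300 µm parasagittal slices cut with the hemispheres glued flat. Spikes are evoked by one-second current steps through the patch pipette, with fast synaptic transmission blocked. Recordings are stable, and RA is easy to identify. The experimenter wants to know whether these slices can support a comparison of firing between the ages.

These firing curves arise when injected current charges a neuron's membrane and activates its own ion channels. They measure intrinsic excitability.

Slice orientation becomes a concern when the goal is the total strength or number of HVC inputs. Those axons can leave a straight parasagittal slice despite the two nuclei being about equally far from the midline. For that work, one mounts the hemisphere dorsal side down on a slope near 26° and, since the angle is only provisional, checks it against flat cuts using maximal evoked current.

Here the stimulus enters through the pipette and synaptic transmission is blocked. The response does not depend on a continuous HVC tract, so tilting should matter little. Keep the flat slices and carry out the usual analysis.

1. Confirm that the cells lie within RA, and separate projection neurons from interneurons by their spike shapes and firing patterns.
2. Apply the same limits on access resistance and recording drift to both ages, and check the bridge balance.
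3. Verify that temperature, solutions and time after break-in were comparable, because each can affect firing.
4. Treat the baseline consistently. RA projection neurons often fire spontaneously, so note that rate and any holding current.
5. Count the spikes during each step and plot firing rate against injected current. Fit the slope over the approximately linear range.
6. Calculate input resistance as the steady voltage change divided by the current during small hyperpolarizing steps. Measure spike threshold with one criterion throughout.
7. Compare the ages using bird averages or a model that nests cells within birds.

If the difference remains after these checks, report it as an age difference in intrinsic excitability under these recording conditions. There is no need to repeat the experiment in another plane.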